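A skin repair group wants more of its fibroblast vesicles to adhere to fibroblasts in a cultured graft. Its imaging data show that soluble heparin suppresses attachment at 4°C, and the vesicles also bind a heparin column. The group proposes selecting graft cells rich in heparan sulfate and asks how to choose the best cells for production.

All the evidence concerns heparin, and nobody has altered the graft's own heparan sulfate.

**1. Why could the selection backfire?**

Heparin carries more sulfate and has more binding partners. Native chains can impede the very vesicles it blocks, and clearing them from either surface can roughly double fibroblast binding. The group might be selecting for a stronger barrier.

**2. What should be measured before choosing?**

Compare digested and mock cells, setting gain on a digested pilot so that 0.1 to 5 times control reads linearly. Otherwise, saturation could conceal an improvement. Apply heparinases I and III (1.2 and 0.6 milliunits/mL, one hour, 37°C), confirm loss by immunostaining, and bind equal vesicle doses for an hour at 4°C. From fluorescence per nucleus, compute exp(mean(ln(digested/mock))) across independent repeats.

**3. How does the answer guide production?**

A reproducible drop supports the proposal. A rise favors testing cells with less heparan sulfate. Because the barrier has not appeared consistently across laboratories, check the actual graft cells, and assess uptake separately.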